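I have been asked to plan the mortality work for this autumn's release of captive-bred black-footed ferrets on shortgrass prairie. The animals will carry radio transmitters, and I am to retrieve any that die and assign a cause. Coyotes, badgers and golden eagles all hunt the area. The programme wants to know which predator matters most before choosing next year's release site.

My instinct is to check skulls for talon holes. Yet in captive Arctic foxes, some golden eagle kills have punctures over the nape and shoulders and none in the skull, and some have feathers in the mouth. I can't assume ferrets match, but I could undercount eagles by never looking.

Feathers would only prompt further inquiry, because they don't establish the killer, and an empty mouth wouldn't clear an eagle. Wounds, tracks and any images will decide. For every ferret, I'll inspect the skull, open the jaws, bag any feathers, and skin the neck and shoulders.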